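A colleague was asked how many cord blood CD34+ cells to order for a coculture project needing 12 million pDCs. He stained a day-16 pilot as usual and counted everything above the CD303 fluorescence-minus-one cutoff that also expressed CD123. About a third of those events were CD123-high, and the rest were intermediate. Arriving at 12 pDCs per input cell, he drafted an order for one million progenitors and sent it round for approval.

This order could deliver only four million pDCs. Apparent CD303 on intermediate cells may be mostly nonspecific, probably reflecting CD64 binding. It can outlast conventional Fc blocking, and his cutoff, set without the antibody, says nothing about it.

Before buying, he should restain pilot cells after combined human IgG and TruStain FcX, which should largely silence false staining and preserve genuine CD303. The evidence is limited, so he needs unblocked, usual-block and single-reagent comparisons, plus IgG with monocyte blocker for a cyanine tandem. He should start each blocker at 2.5 µL in 50 µL total, titrate IgG, allow 15 minutes at room temperature, and skip the wash before staining.

Among live, lineage-negative, CD11c-negative cells, he should pick the treatment giving the least intermediate signal with CD123-high staining intact. Surviving intermediate signal needs CLEC4C mRNA confirmation after sorting.

The required input is 12 million divided by the yield of CD123-high, CD303-retaining cells per progenitor. If that yield is four, he needs three million progenitors before sorting losses.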